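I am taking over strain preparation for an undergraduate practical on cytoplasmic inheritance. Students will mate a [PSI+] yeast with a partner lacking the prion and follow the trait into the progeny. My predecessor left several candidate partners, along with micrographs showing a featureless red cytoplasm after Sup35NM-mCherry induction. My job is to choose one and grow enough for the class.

I cannot choose from these pictures, because a [PSI+] candidate would most likely look just as featureless. The suspected cause is breakdown of the mCherry fusion into soluble products that still shine. The class could end up crossing two carriers.

I will briefly express Sup35NM-GFP in the candidates, although Sup35NM-TagRFP-T would serve too. A proven [PSI+] strain and a [psi-][pin-] reference will go through the same procedure with that plasmid. Provided the proven strain displays foci, I can pick a candidate that matches the negative reference.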